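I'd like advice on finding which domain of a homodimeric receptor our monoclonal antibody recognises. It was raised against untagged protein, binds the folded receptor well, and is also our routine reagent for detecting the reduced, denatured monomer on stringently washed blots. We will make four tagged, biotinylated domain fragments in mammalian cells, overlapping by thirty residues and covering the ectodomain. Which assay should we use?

Antibody recognition of the shared tag would be the common worry, but your immunogen had none. Cutting up a dimer also recalls a difficulty in ligand mapping, where the correct domain can be missed on plates yet bind by surface plasmon resonance. The suggested explanations require an interaction that depends on pairing or is lost during washing.

Your antibody binds a single unfolded chain and stays attached through harsh washes, so neither applies. The overlaps should also keep its linear epitope whole in at least one fragment.

Use an ordinary ELISA. Capture the fragments on streptavidin, with intact ectodomain and tag-only controls, then add antibody, wash and detect. Follow up only the positive fragments.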